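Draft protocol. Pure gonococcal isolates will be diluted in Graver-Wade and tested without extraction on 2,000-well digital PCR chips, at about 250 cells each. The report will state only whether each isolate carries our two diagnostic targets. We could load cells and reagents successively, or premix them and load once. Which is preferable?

Comments. Premixing exposes fragile objects to reagent before they are compartmentalised, so their contents may spread. Gonococci do lyse in PCR mix, which is why an intact-cell count calls for cells first, mix second and oil last.

This report, though, makes no use of which targets share a well. Released DNA still amplifies, and in a pure isolate it all comes from the same strain. Lysis cannot turn present into absent, so take the simpler route.

1. Premix the suspension with PCR reagents at 1x.
2. Load once, seal with oil and cycle with the usual controls.
3. Score each target from all its positive wells, whether single or double.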